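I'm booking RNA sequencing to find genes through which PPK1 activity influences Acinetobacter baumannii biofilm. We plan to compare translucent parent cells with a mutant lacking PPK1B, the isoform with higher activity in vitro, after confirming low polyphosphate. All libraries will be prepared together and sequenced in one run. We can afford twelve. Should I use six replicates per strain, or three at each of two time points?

Batch effects would be most people's concern, but preparing and sequencing everything together largely deals with them. Before dividing the libraries, notice that you are letting one isoform represent an activity and validating it by product level alone. Where enzymes share a product, the biggest source may have little to do with the trait being studied. Extra replicates then only sharpen the wrong comparison.

Your mutant still has PPK1A. You could collect a convincing list of responses to low polyphosphate, miss the biofilm genes, and conclude from unchanged adhesion transcripts that PPK1 has no role.

Knocking out PPK1B can lower polyphosphate while biofilm stays normal. Knocking out PPK1A, roughly tenfold less active in vitro, can reduce biofilm without a clear fall in polyphosphate. The mechanism is unknown and may not involve transcription. Results elsewhere are also mixed, so schedule a pilot before booking.

Measure biofilm and polyphosphate separately in the parent and both single mutants, with phase and passage matched, under your intended harvest conditions. Don't make low polyphosphate a requirement for inclusion. Confirm any biofilm defect with a second allele or complementation, and try a double mutant if neither has one. If the split holds, spend the twelve libraries on four independent cultures each of the parent, the PPK1A mutant and the PPK1B mutant, at one time point.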